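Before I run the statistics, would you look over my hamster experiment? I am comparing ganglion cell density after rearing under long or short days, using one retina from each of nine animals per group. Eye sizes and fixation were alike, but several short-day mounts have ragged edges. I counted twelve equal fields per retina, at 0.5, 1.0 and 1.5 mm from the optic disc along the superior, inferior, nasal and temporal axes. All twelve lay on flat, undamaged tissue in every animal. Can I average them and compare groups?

Yes, averaging those fields is appropriate. Ragged edges cause trouble when density is calculated over whatever tissue remains, or when fields are positioned relative to the surviving margin. Losing the thinly populated periphery then shifts the measurement toward richer retina, and the analysis has to be confined to anatomy that all the mounts share.

You placed your fields at fixed distances and directions from the disc, and none is missing. Each hamster therefore contributes the same locations, and the torn margins never enter the calculation. No further alignment or cropping is needed.

For each animal, add the twelve counts and divide by the combined field area. Plot the eighteen resulting densities, then compare the two groups with Welch's t-test if the distributions look reasonable. Give the mean difference and its 95% confidence interval. Your sample size is nine per group, because fields from one retina are not independent replicates.

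Describe the outcome as mean density at the sampled sites, 0.5 to 1.5 mm from the disc.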